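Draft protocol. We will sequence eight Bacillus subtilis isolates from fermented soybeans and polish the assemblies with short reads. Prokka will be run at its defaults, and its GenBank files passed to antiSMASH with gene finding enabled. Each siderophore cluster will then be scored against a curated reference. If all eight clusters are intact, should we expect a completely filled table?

Comments. Between the DNA and the table sits an automatic yes-or-no decision whose rejects nobody reviews. Such decisions suit typical cases, so their mistakes fall on real cases of a less usual kind. In metabolite analysis, a peak picker's intensity threshold can likewise preserve the strong ions while removing their weak partners, leaving the next program unable to work out the compound's mass.

Prokka is your peak picker, and antiSMASH the program left short of evidence. The table may be full, but an intact cluster could also show a blank, which you would misread as a deletion. How often that happens in Bacillus is unknown.

The reason is that default Prokka deletes coding sequences overlapping predicted RNAs, even when the RNA is an unconvincing tRNA on the other strand. Enabling gene finding won't help, since antiSMASH skips it for annotated records. Please revise as follows.

1. Give antiSMASH the unannotated assemblies, using `--taxon bacteria --genefinding-tool prodigal --cb-knownclusters`.
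2. Process the reference DNA identically, keeping its curated names.
3. Transfer Prokka tags by coordinates and strand, flagging disagreements.
4. Test each blank with tblastn before scoring the gene as absent.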